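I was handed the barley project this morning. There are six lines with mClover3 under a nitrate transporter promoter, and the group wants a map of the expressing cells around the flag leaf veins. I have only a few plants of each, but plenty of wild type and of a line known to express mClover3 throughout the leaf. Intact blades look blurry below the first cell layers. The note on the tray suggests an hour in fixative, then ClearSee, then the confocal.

That one hour bothers me. In rice blades, briefly fixed mClover3 can fade in ClearSee while the tissue clears beautifully, so my map could omit real expression. Although tdTomato manages with 1.5 hours, mClover3 needs both a scraped surface and three hours. Swapping to mNeonGreen would be no help, since it fares badly even after overnight fixation. This guidance is qualitative and may not transfer to barley, so I will try the plentiful positive line first.

I will keep the leaf wet, scrape its adaxial face two or three times, and cut 5 mm pieces into fresh 4% formaldehyde with 0.1% Silwet L-77. They will stay under vacuum for three hours at room temperature, with five releases at the start and another every 15 minutes. Two one-minute PBS washes follow, then ClearSee.

Wild type will only tell me about background. To detect loss, I need live scraped, freshly fixed and cleared pieces from one positive leaf, viewed at equal depth and settings. If shallow cells start bright and end dim, I will rework the scraping and fixation before touching the six lines.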